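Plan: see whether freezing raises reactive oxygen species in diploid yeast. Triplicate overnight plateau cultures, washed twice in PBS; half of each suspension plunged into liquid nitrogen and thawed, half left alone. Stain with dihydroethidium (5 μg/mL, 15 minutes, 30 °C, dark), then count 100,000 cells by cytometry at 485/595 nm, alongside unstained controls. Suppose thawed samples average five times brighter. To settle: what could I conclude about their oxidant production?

Brightness depends on dye entry and retention as well as oxidation. Plunging yeast into liquid nitrogen without cryoprotectant ruptures membranes within the freeze and thaw, plausibly in half or more of the cells, even at plateau. Fifteen minutes in PBS will not repair them.

Dihydroethidium at 5 μg/mL is about 16 μM, or roughly a billion molecules per cell at an assumed ten million cells per mL. If just 1% is already oxidised, or oxidises in air, that supplies ten million ethidium molecules per cell, comparable to the binding sites in the whole genome. Intact cells largely exclude this cation, whereas ruptured cells admit it quickly and fluoresce as it binds DNA and RNA. If 40% of cells became leaky and roughly ten times brighter, the mean would rise almost fivefold without extra oxidant production. Unstained controls cannot reveal this, and 485/595 nm does not separate ethidium from the superoxide-specific product.

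No conclusion about oxidant production follows, and the likeliest reading is membrane damage. Add a spectrally compensated dead-cell stain such as SYTOX Green, compare only intact cells, and include a killed-cell control. Any remaining increase should be confirmed by measuring 2-hydroxyethidium by HPLC.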